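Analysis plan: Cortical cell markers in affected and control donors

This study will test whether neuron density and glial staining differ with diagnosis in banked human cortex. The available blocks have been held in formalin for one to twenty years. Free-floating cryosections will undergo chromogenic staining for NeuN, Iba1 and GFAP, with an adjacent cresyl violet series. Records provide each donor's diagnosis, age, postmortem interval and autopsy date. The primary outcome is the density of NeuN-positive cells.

**Antibody selection.** We will settle this first, because no statistical adjustment can recover neurons that were never labeled. The criterion will be performance in equally old tissue, irrespective of popularity or clonality. Our candidate is mouse monoclonal Abcam ab104224, which can detect NeuN after twenty years in formalin. Rabbit monoclonal ab177487 is adequate at one year but can give nearly empty sections from five, imitating neuronal loss.

**Pilot.** Supporting evidence is narrow and results elsewhere are mixed, so we will test blocks at both ends of our fixation range. Acceptance requires stained nuclei throughout the gray matter. At least two antibodies will be compared for any unvalidated target.

**NeuN staining.** Tubes of 50-μm sections in 10 mM citrate with 0.05% Tween 20, pH 6.0, will spend 20 minutes in boiling water before cooling on ice. Peroxidase quenching will precede 50% ethanol for one hour and 10% goat serum with 1% albumin for two. Primary antibody, initially at 1:5,000, will be applied for 18 hours at room temperature. Biotinylated anti-mouse IgG at 1:200 and avidin-biotin complex will follow for one hour each. Glucose oxidase-nickel-DAB development, roughly ten minutes, will be set during the pilot and held constant.

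**Quality control.** Blank staining confined to older blocks will trigger a repeat with another antibody. Cresyl violet will establish that neurons are present but will not serve as an intensity reference, since it also fades.

**Measurement.** We will image at fixed settings, average fields within donors, and regress each stain's intensity on fixation years. NeuN, Iba1 and Nissl are expected to decline. GFAP may rise, although its direction is uncertain.

**Group comparison.** Groups will be matched for fixation duration. Failing that, we will fit the following model separately for each outcome, because opposing trends rule out a common correction:

donor mean = b0 + b1 × diagnosis + b2 × fixation years + error.

We will report b1 with its confidence interval.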